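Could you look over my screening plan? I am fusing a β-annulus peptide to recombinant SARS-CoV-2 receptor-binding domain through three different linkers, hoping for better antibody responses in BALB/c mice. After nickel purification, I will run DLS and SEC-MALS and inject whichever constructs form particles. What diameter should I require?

Set no minimum diameter. A β-annulus fusion can appear mostly monomeric on both instruments yet raise substantially higher titers and stronger neutralization than unfused antigen.

Keep every pure, soluble, folded construct, and use the nickel-purified material without isolating its monomer peak. Give about six mice each fusion and six the unfused domain, matching boundaries, tags, purification, endotoxin, dose and adjuvant. This takes more animals and hasn't been tested against other selection rules, but your cutoff could eliminate a good immunogen. Compare titers and neutralization after prime and boost, then confirm clear winners with a second batch.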